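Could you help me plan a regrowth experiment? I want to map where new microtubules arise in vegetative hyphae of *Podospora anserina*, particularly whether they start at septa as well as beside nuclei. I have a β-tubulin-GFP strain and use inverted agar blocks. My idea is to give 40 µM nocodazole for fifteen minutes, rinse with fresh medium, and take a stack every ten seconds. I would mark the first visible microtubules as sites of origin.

The usual approach is to treat, rinse and trust that whatever you see is new, but any bundle that survives will be mistaken for regrowth. In your fungus and mount, bundles remain at up to 175 µM, while 350 µM quickly leaves very little. Those observations haven't been quantified, and 350 µM is a working dose, not a known minimum. Different labs also get different results, so establish the dose on your own blocks.

1. Dissolve nocodazole at 30 mM in DMSO. The highest dose will carry about 1.2% solvent, so bring every treatment and control to that level. Confirm that controls keep their bundles and grow normally.
2. Test 30, 100, 175 and 350 µM. Watch for precipitate, because the drug can't be assumed to stay dissolved at the top of that range.
3. Image surface and deeper hyphae immediately and after 15 to 30 minutes. Look for diffuse GFP in place of bundles.
4. Choose the lowest tested dose that clears them. If clearing varies with depth or time, cut thinner blocks or extend the treatment.
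5. Just before rinsing, take a full stack of every cell you intend to follow. This matters most, because penetration may vary with depth and this stack is your evidence that later microtubules are new. Reject cells that still have bundles and record their number.
6. Wash out and film those same cells. If you need 350 µM, first run a separate washout to check that bundles and growth return, since its toxicity is unsettled. The agar might also release the drug slowly, so be cautious about interpreting the delay before regrowth.

Count a location as a regrowth site only when it lacked bundles before the rinse and produces microtubules afterwards.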